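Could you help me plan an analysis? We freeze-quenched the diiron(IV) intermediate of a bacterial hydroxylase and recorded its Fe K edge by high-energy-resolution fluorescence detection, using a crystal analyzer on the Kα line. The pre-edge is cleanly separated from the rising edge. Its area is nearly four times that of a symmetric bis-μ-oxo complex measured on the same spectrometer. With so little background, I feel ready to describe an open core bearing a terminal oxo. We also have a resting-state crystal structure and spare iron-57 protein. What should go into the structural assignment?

Pre-edge intensity comes mainly from 3d–4p mixing, which short, covalent, unevenly arranged Fe–O bonds promote whether they are terminal or bridging. A closed core with both bridges pulled toward one iron can have about four times the calculated area of a symmetric one, as much as an open core. Better resolution does not remove that overlap. For now, report only that at least one iron is strongly distorted from centrosymmetry.

Then proceed as follows, giving steps 2 and 3 the most weight.

1. Build symmetric closed, distorted closed, and open QM/MM models in your protein. Vary terminal protonation and hydrogen bonding, since both affect intensity.

2. Collect EXAFS and compare the Fe–Fe distance with each model. Expect roughly 2.8–3.0 Å for closed cores and 3.2 Å or more for open ones.

3. Record Mössbauer spectra of the labeled intermediate. Simulate each model with its two calculated isomer shifts, good to about 0.1 mm/s, and the experimental quadrupole splitting, because calculated splittings are less reliable. The distortion that intensifies a closed core can separate the shifts by well over half a millimeter per second. One narrow doublet therefore argues against that core. Two doublets do not prove it, since open cores can also have unlike irons.

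4. Calculate the pre-edges by TD-DFT. Compare shape, intensity-weighted energy Σ(fE)/Σf, and area kΣf, where f is oscillator strength and E is transition energy. Fit k and the energy shift to known complexes measured and calculated identically, as your detection mode can alter relative intensities. Allow at least 10% error in area.

Assign an open core only if it fits everything together, as it would with an intense pre-edge, similar irons, and a long distance. The fourfold figure has thin computational support and does not tell you how common such cores are, so recalculate the ranges for your ligands and spin state.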